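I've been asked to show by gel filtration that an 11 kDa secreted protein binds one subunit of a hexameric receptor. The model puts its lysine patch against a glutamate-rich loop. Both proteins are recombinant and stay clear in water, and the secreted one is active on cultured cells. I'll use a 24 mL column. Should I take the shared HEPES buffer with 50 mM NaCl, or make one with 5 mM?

I'd be relying on a single reversible contact lasting through a long separation. Weak attachments tend to give way during such handling, leaving no sign that they existed. I remember that a protein visible in foci in warmed yeast can be absent from the granule pellet, probably because it lets go during lysis.

My contact is electrostatic, so salt will weaken it just as dilution takes hold. Activity on cells is little reassurance, because six subunits together might hide a feeble individual grip. With the shared buffer, I could report a false negative.

Complexes like this can hold at 5 mM NaCl and largely fall apart at 10 mM. With only one pair behind those numbers, I'll treat 20 mM HEPES, 5 mM NaCl, pH 7.2, as my starting point and dialyse both stocks into it. The free basic protein may never leave the resin, which I can accept if both proteins co-elute on SDS-PAGE. Then I'll look for the complex without a column, by native mass spectrometry near 5 mM ammonium acetate.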